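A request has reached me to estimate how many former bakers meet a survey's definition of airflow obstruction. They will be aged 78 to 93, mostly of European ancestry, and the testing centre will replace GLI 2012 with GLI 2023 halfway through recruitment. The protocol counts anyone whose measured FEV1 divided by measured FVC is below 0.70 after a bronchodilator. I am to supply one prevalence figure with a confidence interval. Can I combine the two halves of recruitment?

The essential step is to divide each baker's measured FEV1 by their measured FVC and apply 0.70 to everyone. That lets me combine the halves directly.

The reference change would matter if the definition relied on predicted values. GLI 2023 predicts slower late-life FVC decline and, in the oldest adults, a larger FVC than any GLI 2012 group, which lowers percent predicted even for Europeans. But my rule contains two measured volumes and a constant. A baker with 1.30 litres over 2.00 litres has a ratio of 0.65 under either software setting, whatever explains the gap between the equations.

So I will take the post-bronchodilator tests that meet the usual quality criteria, select each person's largest acceptable FEV1 and FVC, and calculate the ratio without rounding. I will count those below 0.70 and divide by the number with valid tests.

I will send back that single prevalence for the whole recruitment period, with a 95 percent Wilson interval and the protocol's definition stated beside it.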